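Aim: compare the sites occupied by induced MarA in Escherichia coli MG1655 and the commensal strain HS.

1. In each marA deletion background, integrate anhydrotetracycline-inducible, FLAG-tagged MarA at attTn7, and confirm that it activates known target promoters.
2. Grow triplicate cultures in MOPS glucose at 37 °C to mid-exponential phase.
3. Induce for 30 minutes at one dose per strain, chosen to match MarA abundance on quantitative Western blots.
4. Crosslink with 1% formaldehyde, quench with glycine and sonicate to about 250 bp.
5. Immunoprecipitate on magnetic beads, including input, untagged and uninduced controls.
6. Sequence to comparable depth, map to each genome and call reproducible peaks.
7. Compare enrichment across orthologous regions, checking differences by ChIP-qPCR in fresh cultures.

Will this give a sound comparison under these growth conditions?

Anhydrotetracycline has to be considered as more than a switch, because MarA controls a drug response. Tetracycline stress could stimulate the native mar system, but the anhydro compound is a much weaker translation inhibitor at ordinary inducing doses, and native marA is deleted in both strains. MarA also increases AcrAB-TolC efflux, which could expel the inducer to different degrees in MG1655 and HS. That would matter if equal doses were assumed to give equal expression. Here the doses are chosen to match measured protein, which absorbs the feedback at the relevant point.

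The FLAG tag adds charge to a small DNA-binding protein and could alter its contacts with DNA or RNA polymerase. Activation of known targets argues against serious damage, and any subtle effect is shared by both strains. Rob and SoxS recognise overlapping sites and may compete differently in the two backgrounds, but such competition is part of the occupancy being compared.

Formaldehyde reacts with medium components as well as cells. MOPS itself is a tertiary amine and consumes little, while the ammonium and tricine in the usual recipe are greatly outnumbered by roughly 330 mM fixative. Glycine may quench incompletely, but both strains receive the same treatment. Their different surface polysaccharides are unlikely to exclude so small a crosslinker, and shearing to the same size limits differences in fragment recovery. Beads and antibody can collect unrelated DNA, especially from heavily transcribed regions, which the untagged and uninduced controls help identify. Inputs account for copy number, and mapping to each genome before comparing orthologous regions prevents absent sequence from being read as lost binding.

The comparison should go ahead as planned. The risk that induction, tagging or fixation creates a false strain difference appears low, and ChIP-qPCR in fresh cultures will test whether individual differences hold. It is reasonable to be fairly confident that the results will describe occupancy at matched, induced MarA levels during exponential growth in MOPS glucose.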